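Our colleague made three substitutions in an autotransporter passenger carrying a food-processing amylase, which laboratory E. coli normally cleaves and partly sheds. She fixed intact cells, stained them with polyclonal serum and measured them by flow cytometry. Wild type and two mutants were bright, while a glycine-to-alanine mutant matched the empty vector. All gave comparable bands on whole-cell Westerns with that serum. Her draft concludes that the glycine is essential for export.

The data support only "not detected by this antibody". A substitution can apparently hide a folded passenger's few accessible epitopes while leaving export and recognition of denatured protein intact. How often this happens is unknown, so she should check directly.

Because this passenger is shed, she should first filter and precipitate culture supernatant and blot it with her serum. Correctly cleaved passenger without lysis supports export.

Next, she should shave intact, unfixed cells, starting with 20 µg/mL proteinase K and 10^9 cells/mL at 37°C. The incubation should remove wild-type passenger and spare a protease-sensitive periplasmic control. She should then stop digestion and blot beside untreated cells. Band loss together with shedding would overturn her conclusion.

To retain that conclusion, she needs no release, resistance to shaving, and digestion after permeabilization. She also needs absent surface staining for a tag inserted away from the glycine, with expression unchanged and tagged wild type staining in the same strain. Mixed results leave the question open.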